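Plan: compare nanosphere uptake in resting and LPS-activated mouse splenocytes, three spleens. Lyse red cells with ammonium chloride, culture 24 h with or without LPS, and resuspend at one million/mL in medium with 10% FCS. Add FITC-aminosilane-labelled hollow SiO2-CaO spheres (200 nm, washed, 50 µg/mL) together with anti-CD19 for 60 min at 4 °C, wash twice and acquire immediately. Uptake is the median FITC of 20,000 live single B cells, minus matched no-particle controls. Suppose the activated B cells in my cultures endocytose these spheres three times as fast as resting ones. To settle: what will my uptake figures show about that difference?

Endocytosis needs active membrane remodelling and essentially stops at 4 °C, whereas particles still stick to cold cells. The cytometer counts FITC wherever it sits, and two washes will not remove firmly bound aminated spheres. Since my cells are never warm with the particles, almost all the signal will be surface binding. The no-particle controls subtract only background fluorescence.

My figures therefore will not measure the threefold difference. Activated cells may look brighter, but because LPS blasts are larger and possibly stickier. I should incubate at 37 °C with a parallel 4 °C binding control for each culture, then chill, stain for CD19 and quench external FITC with trypan blue before acquiring.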